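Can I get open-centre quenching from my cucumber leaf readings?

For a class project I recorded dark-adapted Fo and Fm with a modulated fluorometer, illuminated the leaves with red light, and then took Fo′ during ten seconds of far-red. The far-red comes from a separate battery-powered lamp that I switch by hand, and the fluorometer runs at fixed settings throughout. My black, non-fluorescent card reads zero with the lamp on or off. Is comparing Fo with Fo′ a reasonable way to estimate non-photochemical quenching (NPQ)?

Yes, it is. That comparison runs into trouble when a far-red source built into the fluorometer raises the output of its measuring light. Fo′ is then artificially high, and much of the small drop from Fo can disappear. Your lamp shares no power supply or controls with the instrument, so that cause is absent. Your card also shows that the lamp adds no stray signal. You can proceed normally, without a far-red correction.

Begin by taking the same photosystem I contribution away from Fo, Fm and Fo′. If it has not been measured for your detector, try several values near 30% of Fo and report the spread.

Then use NPQopen = (Fo/Fo′ − 1) × Fm/Fo. Keep that last term, or healthy leaves will appear to have a fifth or less of their actual quenching. Stick with your directly measured Fo′, because estimating it from Fm′ assumes that centre closure makes no difference to quenching.

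Mention in your report that some NPQ may relax during the ten seconds allowed for reopening.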